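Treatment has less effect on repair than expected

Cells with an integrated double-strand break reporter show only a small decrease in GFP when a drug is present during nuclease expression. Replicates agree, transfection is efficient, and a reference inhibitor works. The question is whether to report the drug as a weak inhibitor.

The drug may be adding nuclease-independent fluorescence that hides a larger decrease. None of those quality checks would detect this.

**Omit the nuclease.** For every drug and reporter, compare treated and vehicle cells without it, alongside the usual samples and under identical exposure. Evidence for this artifact is sparse, so measure it directly. Equal backgrounds support your original reading. An increase that is sizable against the induced signal confounds it, and subtraction gives only an estimate.

**If background increases, change assays.**

1. Treat cells for about two hours.
2. Transfect pre-cut, non-replicating reporter plasmids plus a transfection marker. Include separate intact-reporter wells for each treatment.
3. Perform flow cytometry 24 hours later, and rule out cell cycle changes.
4. Compute positive count times mean intensity for reporter and marker. Their ratio, reporter over marker, is F.
5. Judge the drug against vehicle by percent repair, 100 × F(cut)/F(intact).

Stronger inhibition here suggests that the original effect was masked, although differences in chromatin, replication and exposure time prevent proof.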